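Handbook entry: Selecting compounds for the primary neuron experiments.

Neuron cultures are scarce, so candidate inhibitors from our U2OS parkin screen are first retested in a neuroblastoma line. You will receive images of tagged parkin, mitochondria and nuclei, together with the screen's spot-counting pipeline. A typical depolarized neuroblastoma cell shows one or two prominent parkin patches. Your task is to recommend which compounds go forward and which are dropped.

Settle the readout before ranking anything. A partly inhibited patch is still one object, so ranking by counts can discard useful compounds even when the positive control passes.

1. Look at stimulated and unstimulated controls with the segmentation outlines displayed. Size limits inherited from the screen may exclude large patches.
2. Sum the punctum areas in each cell to capture shrinkage. Divide mean punctum fluorescence by the mean in that cell's remaining cytoplasm to capture dimming while helping correct for expression. Record how many cells lack puncta, because they have zero area and no defined ratio.
3. Where patches are few and large, designate area and relative intensity as the main readouts. This is the decision that matters most. Make it from morphology and controls, since choosing by compound p-values favors chance findings. Counts remain suitable for cells with many distinct puncta.
4. Check each measure's control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²), where the groups are stimulated and unstimulated wells and MAD is 1.4826 times the median absolute deviation across wells. Ideally, confirm that a submaximal stimulus scores in between, because separating the extremes does not demonstrate sensitivity to partial effects.
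5. Recheck the time course. These cells may recruit more slowly, and a compound may merely delay recruitment.
6. Test several doses with and without depolarization to reveal dose dependence and effects of the compound alone. Report area, intensity and counts across independent plates.
7. Examine cell numbers and the mitochondrial channel, because toxicity or altered clustering can imitate inhibition.
8. Advance compounds that pass those checks and reproducibly lower area and intensity, even with unchanged counts. That pattern supports reduced recruitment at the time sampled.

The evidence for this practice is narrow and involves overexpressed, tagged parkin. It establishes no universally best measure or typical error, so repeat step 4 for each new line.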